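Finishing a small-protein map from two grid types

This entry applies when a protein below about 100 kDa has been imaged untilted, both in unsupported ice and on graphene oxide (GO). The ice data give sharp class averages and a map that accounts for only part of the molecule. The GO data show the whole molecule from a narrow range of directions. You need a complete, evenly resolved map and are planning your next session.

Search the ice data before tilting. Their map represents the majority and can conceal intact particles in useful orientations.

1. Process GO separately to learn which density marks completeness.
2. Restore the full ice stack, because rejected classes may contain whole molecules.
3. **Remove the populous partial classes and repeat 2D classification with more classes.** This gives rare views room to separate. Vary the number until no new complete views appear.
4. Keep even small classes showing secondary structure and the vulnerable region. Select in 2D, since 3D classification can separate these populations less accurately.
5. If the orientations complement GO, merge the intact particles, remove duplicates and refine. Check angular coverage, directional resolution and helix count against prediction. Tighten selection if the vulnerable region weakens.
6. If useful views are scarce, collect more untilted images in the thinnest ice holding particles, since thick ice degrades classes.

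Evidence comes from one protein, so measure your own intact fraction. If the missing views never emerge, test a 30–35° tilt. Tilting costs signal and results vary, but it can help at this size.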